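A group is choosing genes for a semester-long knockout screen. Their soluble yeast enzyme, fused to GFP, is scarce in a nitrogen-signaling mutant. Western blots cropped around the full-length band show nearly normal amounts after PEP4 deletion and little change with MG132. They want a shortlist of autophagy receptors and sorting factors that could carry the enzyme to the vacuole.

**1. What must be established before drawing up the shortlist?**

The group must show that the enzyme enters the vacuole at all. Even nearly complete rescue can be indirect. Losing Pep4 might change amino acid pools and TORC1 activity, removing a phosphorylation that marks the enzyme for destruction elsewhere. This mechanism is untested, but without evidence of delivery they could spend a semester seeking a carrier that does not exist.

**2. How can they find out?**

They should image wild-type, mutant, pep4Δ and double-mutant cells with CMAC, measuring vacuolar and cytoplasmic GFP separately. On uncropped blots, they should find free GFP near 27 kDa and calculate free GFP / (free GFP + full-length fusion). Comparing mobility with and without phosphatase treatment will show whether rescue comes with reduced phosphorylation, which would suggest an upstream effect.

**3. Which outcome justifies the screen?**

It is justified if rescued enzyme collects in the lumen and the free GFP fraction rises in the mutant and falls without Pep4. Cytoplasmic rescue without GFP release leaves the site unresolved, so a screen limited to delivery factors would be premature.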